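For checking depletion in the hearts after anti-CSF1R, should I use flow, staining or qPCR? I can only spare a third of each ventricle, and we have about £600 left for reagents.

I'd use staining. It needs little tissue, fits your budget and avoids the variable cell recovery you get from digesting small pieces of heart.

1. Take the same transverse level from every heart. Fix in 4% paraformaldehyde for about four hours at 4°C, sink in 30% sucrose, freeze in OCT and cut at 8 to 10 µm.
2. Stain overnight with anti-CD68 (FA-11, starting around 1:200), then a far-red secondary and DAPI. Far-red avoids much of the myocardial autofluorescence.
3. Include untreated spleen as a positive control and a secondary-only section of treated heart. If your depleting antibody is AFS98, it is also rat, so anti-rat secondary may detect it. Directly conjugated CD68 avoids this.
4. Count nucleated CD68+ cells per mm², blinded, in about five fields on each of three spaced sections. Average per mouse and compare with controls.

The antibodies and mountant should fit within £600, but test the stain on control heart first.

Flow is better if you need CCR2 or TIMD4 subsets, have fresh tissue and already own the panel. Use counting beads and report cells per mg. qPCR for Adgre1, Cd68 and Csf1r is useful support, though it cannot separate fewer cells from lower expression. Snap-freeze a 10 to 20 mg sliver before fixing to keep that option open.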